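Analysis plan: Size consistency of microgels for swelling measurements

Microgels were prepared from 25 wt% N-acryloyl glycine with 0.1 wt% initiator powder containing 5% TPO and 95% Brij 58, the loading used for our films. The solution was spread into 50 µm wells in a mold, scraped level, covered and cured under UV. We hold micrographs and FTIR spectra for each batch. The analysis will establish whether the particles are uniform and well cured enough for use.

Rejecting these batches on the strength of their ingredient list would be a mistake. Surfactant-rich initiator threatens uniformity when droplets pinch off into flowing oil, because reduced interfacial tension favors jetting. Our particles take their dimensions from wells in a mold, with no nozzle or jet involved. We will therefore retain the 0.1 wt% loading and apply routine quality checks.

For each batch, we will measure about 100 particles from randomly chosen fields, using the same medium and equilibration time throughout. We will report the mean diameter, standard deviation and coefficient of variation, calculated as standard deviation divided by mean. Torn or incomplete particles will be counted and reported separately.

Conversion will be estimated from the loss of the vinyl band in FTIR, normalized to a band unaffected by polymerization and compared with uncured material.

Batches with a coefficient of variation below 10% and little remaining vinyl signal will proceed to swelling measurements. Excess spread will prompt inspection of well filling, evaporation and demolding. Poor conversion will prompt a longer exposure.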